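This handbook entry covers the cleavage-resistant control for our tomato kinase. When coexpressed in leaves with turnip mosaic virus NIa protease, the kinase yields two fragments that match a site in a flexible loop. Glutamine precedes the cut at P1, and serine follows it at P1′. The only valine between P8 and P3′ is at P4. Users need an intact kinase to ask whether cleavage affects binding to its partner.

Fragments like these arise when the protease recognizes valine at P4 and a small residue at P1′, usually with glutamine at P1. Replacing that glutamine with alanine can fail when P5 is also valine, probably because the alanine becomes P1′ for a cut one residue upstream. Such sites call for alanine at P2 as well. This kinase has no second valine nearby, so use the ordinary single substitution.

1. Confirm the region from P8 to P3′ in your clone. With only the P4 valine present, no shift of one or two residues has a valine anchor.
2. Change the P1 glutamine to alanine. This removes a preferred residue while barely altering the kinase.
3. Tag both ends, because one cleavage product may accumulate poorly.
4. Express wild type and mutant with active and inactive protease. The wild type confirms enzyme activity, and the inactive enzyme reveals unrelated breakdown.
5. Proceed to binding assays if the mutant gives no protease-dependent fragments. A full-length band alone is insufficient, since partial cleavage also leaves one.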